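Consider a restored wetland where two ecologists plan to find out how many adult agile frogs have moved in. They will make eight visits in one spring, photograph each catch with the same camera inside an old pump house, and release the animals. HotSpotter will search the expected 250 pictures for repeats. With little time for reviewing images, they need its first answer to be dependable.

How the frog is presented determines how often that answer is right. A swimming frog's true match is displaced from the top about once in five searches, and a dry-held frog's between once in twenty and once in five. For a frog held underwater, displacement is rare.

Restraint contributes by making the leg markings comparable across pictures. The gap between dry and submerged frogs has two candidate explanations. Patterned surroundings may produce much of it, but are unlikely to produce it all. The favoured account of water's own contribution is that it eliminates shadows from uneven skin, features that the software matches only on the dry animals.

In practice, one ecologist grasps the ankles and lowers the frog, back uppermost, into shallow, clean water, gently guiding the hind legs backwards into a set position. The other takes the picture, for instance from directly above, in shade and without flash, and the frog is promptly lifted out. The wetland survey should follow this procedure, over an unmarked background, on all eight visits.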